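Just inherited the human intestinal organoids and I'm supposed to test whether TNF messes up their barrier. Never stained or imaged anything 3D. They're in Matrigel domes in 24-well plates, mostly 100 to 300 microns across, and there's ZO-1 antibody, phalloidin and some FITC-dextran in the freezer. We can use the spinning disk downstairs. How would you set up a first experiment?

I'd start with live dextran leakage. Replate into thin 10 µL domes in glass-bottom chambers and allow two or three days' recovery. Treat three wells each with vehicle or TNF at 10 and 100 ng/mL for 24 hours. For a positive control, use 2 mM EGTA in calcium-free buffer for an hour.

Check that your dextran is 4 kDa, add 1 mg/mL for an hour, and image without washing at 10x or 20x through the middle of 20 similarly sized organoids per well. Intact lumens stay dark. Compare lumen-to-outside fluorescence, averaged per well, and add propidium iodide because TNF can kill cells.

Afterwards, fix in 4% paraformaldehyde for 30 minutes, permeabilize with 0.5% Triton, and stain for ZO-1 overnight, followed by secondary and phalloidin. Wash gently, since fixation loosens Matrigel. To compare ZO-1 continuity with controls, take 40x stacks through the wall nearest the glass and make maximum-intensity projections. A middle slice cuts junctions into dots, which can look normal despite breaks.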